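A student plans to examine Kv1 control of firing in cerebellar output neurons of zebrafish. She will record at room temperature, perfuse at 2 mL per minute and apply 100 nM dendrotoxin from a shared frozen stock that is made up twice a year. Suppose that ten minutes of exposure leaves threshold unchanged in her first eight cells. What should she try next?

Begin with what all eight trials would have in common: a solution made long before it is needed. Biological molecules can go on changing while they are held, leaving progressively less of the starting form. Mouse blood kept on ice for two hours, for example, can lose most of its plasma arginine, probably because an enzyme keeps converting it to ornithine.

The student's vulnerable material is her blocker, which could be six months old. If less of it is active, fewer channels will be blocked and she will underestimate their contribution. Eight more cells would merely reproduce that bias.

Dendrotoxin aliquots may weaken within weeks even when made and frozen as directed. The mechanism is unknown and the evidence slight, but a null from stock older than about four weeks needs verification. She should therefore repeat with freshly dissolved toxin, and test it through the same lines on a known responder, such as large rodent cerebellar nuclear neurons.

Their threshold should fall by about 1.5 to 4 mV, though that size cannot be assumed for fish. To resolve so small a shift, she should restore the control interspike voltage with steady current and average at least 50 peak-aligned spikes per condition.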